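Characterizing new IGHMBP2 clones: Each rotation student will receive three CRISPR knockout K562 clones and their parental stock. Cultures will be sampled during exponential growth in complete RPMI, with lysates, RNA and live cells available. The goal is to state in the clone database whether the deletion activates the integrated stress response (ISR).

Most people start with phospho-eIF2α and CHOP, which miss the modest rise in ATF4 translation readouts in these knockouts.

1. Run a two-color ATF4 translation reporter by flow, because it detects that rise.
2. Examine each channel, since falling reference GFP can exaggerate the ratio.
3. Give all lines DMSO or the inhibitor ISRIB (500 nM, 24 hours), as parental cells also respond.
4. Re-express IGHMBP2 to test dependence on the deletion.

Weak phosphorylation is the probable, unproven cause. Enter "consistent with mild ISR" only if both interventions significantly reduce the knockout's excess over parental cells.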